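A dark core inside a glowing rim is what oligothiophene dyes can show in plaques from one inherited prion disease. The core is real amyloid, and the same dyes label plaques of another variant, possibly because its filaments fold differently.

Likewise, a mass spectrometer set to one peptide mass loses sight of molecules that gain oxygen. In a test of resistance to enzymes, those molecules are counted as cut although they remain full length. Both detectors suit one form of their target and record another as missing.

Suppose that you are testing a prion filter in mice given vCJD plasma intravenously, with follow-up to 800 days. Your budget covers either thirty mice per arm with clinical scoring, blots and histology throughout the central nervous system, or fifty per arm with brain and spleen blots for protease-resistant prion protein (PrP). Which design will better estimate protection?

The larger design rests its whole count on one signature, so cases lacking it will disappear.

| Detector | Form seen | Form missed | False reading |
|---|---|---|---|
| Dye | One variant's amyloid | Another's | No amyloid in the core |
| Single mass | Unmodified peptide | Oxidised peptide | Cleaved |
| Brain and spleen blots | Classical vCJD | Atypical disease | Protected |

Atypical disease is relatively commoner after plasma than after buffy coat. It includes deposits found only by spinal cord immunohistochemistry, even in healthy aged mice, and transmissible illness without detectable abnormal PrP. Blots could thus overrate the filter, and extra mice would not remove the bias.

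Choose the thirty-mouse design. Immunostain brain, spleen, and cervical, thoracic and lumbar cord from every animal, including age-matched controls given uninfected plasma. Unlike the peptide's forms, these cannot all be recovered by summing signals, because one gives no PrP signal. Keep a suspected category for unexplained neurological signs or lesions, and calculate efficacy from blots alone, from all confirmed infections, and again with suspected cases included.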